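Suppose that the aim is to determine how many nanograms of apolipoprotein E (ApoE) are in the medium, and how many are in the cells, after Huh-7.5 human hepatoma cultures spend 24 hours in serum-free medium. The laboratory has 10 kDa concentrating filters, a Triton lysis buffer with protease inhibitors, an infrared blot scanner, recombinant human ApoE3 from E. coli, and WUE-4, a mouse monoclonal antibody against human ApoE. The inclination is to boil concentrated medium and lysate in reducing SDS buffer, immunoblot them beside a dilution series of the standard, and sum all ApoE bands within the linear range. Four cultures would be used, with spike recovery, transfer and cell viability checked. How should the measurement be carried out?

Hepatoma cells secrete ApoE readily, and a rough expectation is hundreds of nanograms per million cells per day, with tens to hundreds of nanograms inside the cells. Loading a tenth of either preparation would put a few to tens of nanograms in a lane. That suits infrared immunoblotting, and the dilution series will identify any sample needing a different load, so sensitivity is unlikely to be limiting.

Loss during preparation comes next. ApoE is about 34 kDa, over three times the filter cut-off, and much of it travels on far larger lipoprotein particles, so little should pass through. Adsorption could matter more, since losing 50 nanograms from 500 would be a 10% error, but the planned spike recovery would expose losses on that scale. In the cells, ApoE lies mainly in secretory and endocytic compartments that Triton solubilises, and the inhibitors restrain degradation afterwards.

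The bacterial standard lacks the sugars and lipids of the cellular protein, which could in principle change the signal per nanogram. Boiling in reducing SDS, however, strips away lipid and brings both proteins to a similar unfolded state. The sugars remain attached, though, so equal antibody binding is still an assumption. If most secreted molecules gave half the standard's signal, the medium result would be nearly twofold low, far worse than the filter loss just considered. A bacterial spike would not expose that error.

No calculation from these details can say whether such a penalty exists. It took experiment to show, on evidence that is still limited, that WUE-4 reads sialylated ApoE too weakly, even on denaturing blots. The reason is unsettled, and there is no general correction factor. Hepatoma medium can be much richer in these forms than the lysate, so the error need not cancel between compartments. Comparing equal aliquots with and without desialylation measures it directly.

Treat medium and lysate from all four cultures with neuraminidase for one hour at 37°C, alongside buffer-only aliquots, and only then boil and blot. Calculate nanograms from the digested signals, scaled to the whole culture. Check that extra enzyme gives no further gain, and retain the spike recovery for adsorption. Confidence is good that this improves on direct densitometry.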